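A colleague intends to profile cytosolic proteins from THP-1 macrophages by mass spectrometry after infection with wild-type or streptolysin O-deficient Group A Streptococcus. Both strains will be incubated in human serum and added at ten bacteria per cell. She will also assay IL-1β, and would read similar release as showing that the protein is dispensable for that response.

That reading could discard a real contributor. Serum opsonization largely closes the IL-1β gap for one mutant of this kind, while increasing THP-1 uptake that already exceeds its parent's.

She should add unopsonized infections and pair every cytokine measurement with colony counts from antibiotic-treated, washed cells. A higher count would not itself explain secretion, which can occur independently of ingestion. That claim needs backing from equal intracellular loads or demonstrably blocked entry of both strains. I recommend completing this small experiment before fractionating cells for mass spectrometry.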